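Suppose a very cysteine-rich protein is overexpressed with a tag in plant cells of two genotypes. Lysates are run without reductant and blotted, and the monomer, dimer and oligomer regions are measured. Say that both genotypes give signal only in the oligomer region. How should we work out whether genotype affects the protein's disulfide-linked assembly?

Bring the measurement off its ceiling by giving both samples the same partial reduction. The reason follows from the arithmetic.

1. A lane divides its signal among monomer M, dimer D and oligomer O, so the oligomer fraction is F = O/(M + D + O).
2. When M and D are zero, F = 1, whatever the oligomers are like. Equal values therefore cannot establish that the samples are alike.
3. Complete reduction gives F = 0 for both, which is equally uninformative.
4. Any difference in F can appear only once the samples leave these shared extremes.

To see whether your protein reaches that middle range, treat reductant-free lysates with 4% final β-mercaptoethanol, initially without boiling, and blot the whole gel with its wells. Decrease the dose if only monomer remains, and increase it if only oligomer appears. Suspect aggregation if nothing moves.

F now depends on treatment as well as on the sample, so hold dose, time, temperature and protein concentration equal, and match expression and loading. Compare F across independent preparations as the share of oligomer that survives treatment.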